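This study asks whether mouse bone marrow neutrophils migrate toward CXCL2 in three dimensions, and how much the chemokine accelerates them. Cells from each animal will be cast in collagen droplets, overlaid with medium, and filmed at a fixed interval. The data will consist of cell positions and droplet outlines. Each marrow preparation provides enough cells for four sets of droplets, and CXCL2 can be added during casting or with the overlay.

Each mouse will contribute droplets with CXCL2 in the overlay, in the gel, in both, or in neither. Radial velocity will be the mean change in distance from the center divided by elapsed time, within a window fixed from pilot recordings.

The primary endpoint will be overlay-only radial velocity minus untreated radial velocity, with a confidence interval across mice. Untreated values should lie near zero. Inward movement in gel-only droplets, of whatever magnitude, will confirm that direction follows CXCL2.

Droplets dosed in both compartments will supply the speed endpoint, calculated as their mean speed minus untreated speed. They will not define zero direction, because equal dosing does not ensure equal free chemokine. Retention by collagen could leave a shallow gradient toward the overlay, and deducting the resulting movement would remove part of the effect under study, proportionally most when that effect is weak.

This concern comes from limited observations with other attractants, and its cause is unconfirmed. We will therefore tabulate radial velocity in the doubly dosed droplets. If there is no drift, subtraction is acceptable. If drift is outward, any subtracted value will be labeled conservative.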